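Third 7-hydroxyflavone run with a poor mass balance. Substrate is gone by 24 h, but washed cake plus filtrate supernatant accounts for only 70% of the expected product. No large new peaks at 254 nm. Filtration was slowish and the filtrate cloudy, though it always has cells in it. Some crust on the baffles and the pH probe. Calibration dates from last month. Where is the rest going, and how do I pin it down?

My bet is that the rest is solid product you aren't sampling, split between the crust and fine crystals that pass through the filter. 7-Hydroxyflavone is poorly soluble in water, and if you spin the cloudy filtrate and assay only the supernatant, any fines get discarded with the cells. Product stuck to the biomass goes the same way.

You can check this on the current run if you still have the fractions. Spin a measured volume of well-mixed filtrate, extract the pellet twice with warm methanol and assay it. Rinse the drained vessel, baffles, impeller and probe with a known volume of methanol, using DMSO for stubborn crust on the steel or glass. Assay the cake washes and an extract of the filter too, then add everything up in moles. Crystals in the filtrate should also show up bright between crossed polarizers.

The next suspect is the assay. Make a fresh weighed standard, since a drifted response or a stock that has precipitated or evaporated could bias all three runs. Check that cake samples dissolve completely and stay dissolved in the injection solvent, and confirm the purity and amount of substrate charged.

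For the next run, take triplicate whole-broth samples at the start, midway and at 24 h with a wide-bore tip. Dilute them at least tenfold in methanol or DMSO before spinning, and include a spiked broth control. If whole broth plus vessel rinse gives 90 to 95% or better, the loss is physical. Recover it by extracting the pellet and rinsing the vessel routinely, and reduce it by feeding substrate slowly, which favors larger crystals over crust and fines. Seeding with 1 to 2% product may reduce crust, but in a cell broth it can also worsen filtration, so keep it only if it beats an unseeded run on filtration time and recovery.

Only if the balance stays short would I chase further metabolism, which a quiet 254 nm trace doesn't exclude. Incubate product with cells alongside a killed-cell control, and examine both by diode array or LC-MS, including the solvent front and a long organic wash.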